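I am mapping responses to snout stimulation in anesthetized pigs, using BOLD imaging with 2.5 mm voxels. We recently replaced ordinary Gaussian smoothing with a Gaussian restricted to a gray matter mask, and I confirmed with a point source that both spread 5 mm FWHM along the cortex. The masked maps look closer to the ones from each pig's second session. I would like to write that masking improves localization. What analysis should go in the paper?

Your point source verified distance, but a mask around such thin cortex leaves far fewer voxels within that distance. Your maps may simply be less smoothed. Feed repeated volumes of unit-variance white noise through each pig's masked filter. The reciprocal of the output variance is the effective number of voxels averaged. Shrink an ordinary Gaussian until it gives the same median number in gray matter, then score it, the masked filter and unsmoothed data against session two. Claim a masking benefit only if it survives this match, and an improvement from smoothing only if it also beats the unsmoothed maps.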